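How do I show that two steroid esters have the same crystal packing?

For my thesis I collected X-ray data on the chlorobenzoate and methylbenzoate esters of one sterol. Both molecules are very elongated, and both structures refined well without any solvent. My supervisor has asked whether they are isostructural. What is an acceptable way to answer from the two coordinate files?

Best answer: Most people would run XPac or Mercury once and accept the headline result. However, XPac's "3-D" can refer to alternate molecules only, while Mercury's 15 out of 15 can reflect one double layer that stacks differently in your two esters.

Use both programs on the common core. In XPac, verify that every molecule belongs to the 3-D construct. In Mercury, permit differing molecules and request 20 to 30, going higher if the cluster remains inside a double layer. Answer yes only when neither comparison leaves anything unmatched.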